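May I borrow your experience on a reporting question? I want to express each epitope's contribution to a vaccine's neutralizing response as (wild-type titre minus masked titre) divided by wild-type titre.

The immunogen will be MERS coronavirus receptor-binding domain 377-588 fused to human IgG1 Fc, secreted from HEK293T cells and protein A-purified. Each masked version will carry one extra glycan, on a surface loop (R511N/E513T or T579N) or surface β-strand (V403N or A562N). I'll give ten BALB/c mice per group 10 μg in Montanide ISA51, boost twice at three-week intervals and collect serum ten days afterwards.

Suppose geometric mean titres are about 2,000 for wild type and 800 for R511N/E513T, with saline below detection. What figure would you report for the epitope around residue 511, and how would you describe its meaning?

I'd report 0.60, from (2,000 − 800)/2,000, and describe it this way: "Masking the epitope around residue 511 reduced the geometric mean neutralizing titre by 60%." That indicates a substantial positive net contribution to this vaccine's neutralizing immunogenicity, assuming all sera are tested against the same wild-type spike.

My first thought is whether the glycan could have misfolded the whole domain, because then the loss would belong to many epitopes. But 511 sits on a surface loop, where an added glycan can usually point into solvent, and secretion from mammalian cells provides some folding quality control. Local masking is the reasonable reading. The groups also share the same Fc, dose, adjuvant and schedule, so those don't explain the difference.

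Why do I say net contribution? You are comparing responses to two immunogens in different mice. When one patch is covered, the response can shift towards others, and your figure includes whatever compensation occurs. It therefore needn't mean that 60% of the neutralizing antibodies in wild-type serum bind there. For the same reason, your four values needn't sum to one, and masking a distracting, poorly neutralizing epitope could give a negative value. A glycan also covers more than one residue, so your phrase "around residue 511" is the right one.

As for precision, I'd calculate a confidence interval for the difference in mean log titres, back-transform it to a masked-to-wild-type ratio, and subtract its limits from one. If the standard deviation between mice were about one twofold dilution, ten per group would give a 95% interval of roughly 0.2 to 0.8. Put your actual interval and both geometric means beside the 0.60.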